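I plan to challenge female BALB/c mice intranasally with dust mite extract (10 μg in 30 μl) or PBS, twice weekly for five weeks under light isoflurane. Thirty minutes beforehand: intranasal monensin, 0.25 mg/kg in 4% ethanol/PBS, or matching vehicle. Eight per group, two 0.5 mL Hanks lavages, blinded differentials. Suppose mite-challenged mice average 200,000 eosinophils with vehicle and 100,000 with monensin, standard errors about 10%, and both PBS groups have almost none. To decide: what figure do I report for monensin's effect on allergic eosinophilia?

Report a 50% reduction in lavage eosinophils with monensin compared with vehicle, from 200,000 to 100,000 per mouse, with a 95% confidence interval of roughly 30 to 65%.

The allergic response is the count in mite-challenged mice minus the count in the corresponding PBS group. Both PBS groups are near zero, so subtracting them changes nothing and the ratio is 0.5. Two independent standard errors of 10% combine to about 14% of that ratio, or roughly seven percentage points. The difference of 100,000 cells is about four and a half times its standard error, which is convincing with eight mice per group.

Could ten doses of 4% ethanol irritate the airways enough to distort this? It would have to recruit eosinophils in substantial numbers, or act unequally in the groups being compared. The PBS mice receive the same ethanol, with or without monensin, and have almost no eosinophils. Simple irritation would mainly bring in neutrophils, which the differential counts separately. Any influence of ethanol on the response to mite is also present in both challenged groups, as are the anaesthesia and instillations. No correction is needed.

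The results sentence can read: "Intranasal monensin at 0.25 mg/kg before each challenge reduced dust mite-induced lavage eosinophilia by about 50% relative to vehicle (n = 8 per group)." Show all four group means and the individual mice alongside it.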